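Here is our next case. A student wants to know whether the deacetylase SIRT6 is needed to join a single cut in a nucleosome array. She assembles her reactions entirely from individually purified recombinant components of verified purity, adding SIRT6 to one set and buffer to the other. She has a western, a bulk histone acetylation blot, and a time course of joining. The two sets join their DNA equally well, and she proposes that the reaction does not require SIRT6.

Should we accept that? Think about when a result like this misleads us. In cells treated with siRNA, some protein survives. The blot can be faint and a global substrate can respond strongly while enough enzyme still reaches one break, perhaps a little late. There, you would have to follow the enzyme and its histone mark at the cut throughout repair before calling it dispensable.

Now ask where leftover SIRT6 would come from in her tubes. She built the mixture from pure components and never put it in. There is no surviving pool for the DNA ends to recruit, so measuring its occupancy would answer a question that her recipe has already settled.

She should do the usual thing. She divides joined product by total substrate DNA at each time, compares rates and final yields across independently assembled reactions, and reports the uncertainty. If those agree closely, her reading is right: joining in this defined system does not require SIRT6. What a living cell requires is a separate question.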